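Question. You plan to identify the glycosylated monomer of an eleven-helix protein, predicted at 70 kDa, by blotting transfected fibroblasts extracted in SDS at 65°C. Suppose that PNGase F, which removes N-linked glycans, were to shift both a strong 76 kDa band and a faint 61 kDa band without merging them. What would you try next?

Model answer. Both bands are observed only after harsh treatment, which can itself multiply a molecule's forms. Likewise, PCR can make a spliced-size product from unspliced bZIP60 template, probably by miscopying its hairpins.

Here, hot SDS may have aggregated the hydrophobic helices. A discrete aggregate can dominate, run just 25% above the monomer and carry glycans, so its shift misleads. The faint band could be the glycosylated monomer, migrating below prediction.

I would extract membranes overnight at 4°C in 1% dodecyl maltoside, clarify, and denature overnight in reducing SDS buffer at room temperature. Compared with the heated extract, an aggregate should lose signal to the monomer. Only then would I repeat the digestion, using gentle extract denatured at 37°C and a mock digest.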